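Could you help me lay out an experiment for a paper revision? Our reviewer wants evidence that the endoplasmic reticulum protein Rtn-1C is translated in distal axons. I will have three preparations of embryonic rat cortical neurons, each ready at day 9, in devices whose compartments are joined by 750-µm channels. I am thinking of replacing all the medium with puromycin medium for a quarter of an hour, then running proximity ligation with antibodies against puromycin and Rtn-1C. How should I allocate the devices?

A punctum in this assay shows where a labelled protein was at fixation, which need not be where it was made. In neurons and devices like yours, a 15-minute pulse confined to the somatic side produces Rtn-1C puncta in axons. That signal is weaker than direct axonal labelling gives, but it is above background. Labelled peptides may travel from the cell bodies, or free puromycin may reach axonal ribosomes; neither explanation is proven. Either way, changing all the medium would leave your reviewer's question open.

The change that matters most is to put puromycin on the axons alone. Divide each preparation into these groups.

1. For the main test, give 1.8 µM puromycin only to the axonal compartment for 15 minutes, and fix immediately. Image the cell bodies as well as the axons. Under your conditions, this pulse leaves virtually no Rtn-1C puncta in cell bodies, and your images should confirm that.

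2. For background, treat axons with 40 nM emetine for 90 minutes before the same pulse. Emetine inhibits translation, so the remaining puncta set the level you must exceed.

3. For specificity, apply Rtn-1C siRNA only to axons for 24 hours before the pulse, starting on day 8. Expect fewer axonal puncta than with a control siRNA.

4. For crossover towards the axons, pulse a sister device only on the somatic side, at the same dose and duration, and image both compartments. Axonal puncta above the emetine level reveal crossover. Your main test should give a stronger axonal signal than this group.

Process the groups together, keep the imaging settings constant, and compare puncta per length of axon. If axon-only labelling exceeds the emetine background and the cell bodies remain virtually unlabelled, tell the reviewer that Rtn-1C is synthesised locally.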